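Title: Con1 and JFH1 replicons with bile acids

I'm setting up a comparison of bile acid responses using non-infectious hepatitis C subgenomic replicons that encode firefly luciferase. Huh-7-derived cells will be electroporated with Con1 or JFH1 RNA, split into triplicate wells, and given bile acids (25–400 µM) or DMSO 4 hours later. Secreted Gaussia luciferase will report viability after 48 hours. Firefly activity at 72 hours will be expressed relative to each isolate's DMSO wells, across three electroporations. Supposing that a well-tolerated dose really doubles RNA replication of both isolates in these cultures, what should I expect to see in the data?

You should expect roughly twice the firefly activity of the DMSO wells for both isolates, because luciferase is translated from replicon RNA and tracks its abundance.

The main thing that could undo this is the large difference in replication efficiency. JFH1 usually gives far more signal than Con1 and can approach a plateau, which might limit its response. However, you are supposing that replication really doubles in these cultures, so that limit has not prevented the effect. Dividing by each isolate's own DMSO value removes the difference in baseline. Luciferase from the input RNA has largely decayed by 72 hours, so it should barely dilute the response of a replicating construct, and neither replicon can spread. Splitting each electroporation also gives treated and control wells the same transfection efficiency.

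The straightforward expectation holds. At that dose, both isolates should read about 200% of control, with some scatter among electroporations, and Gaussia should stay near 100%. Raw counts will probably be much higher for JFH1, but the fold increases should be similar.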